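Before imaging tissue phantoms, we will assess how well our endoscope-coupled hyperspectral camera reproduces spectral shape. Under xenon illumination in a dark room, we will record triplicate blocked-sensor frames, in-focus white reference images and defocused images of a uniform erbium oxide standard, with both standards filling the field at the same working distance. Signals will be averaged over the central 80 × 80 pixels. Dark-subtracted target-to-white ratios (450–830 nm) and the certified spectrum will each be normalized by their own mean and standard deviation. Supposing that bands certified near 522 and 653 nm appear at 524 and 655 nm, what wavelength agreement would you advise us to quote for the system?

Dividing the dark-subtracted target signal by the white signal cancels the lamp spectrum, endoscope transmission and detector response. Normalizing by the mean and standard deviation then removes any constant scale or offset, leaving spectral shape, in which erbium oxide's narrow absorption bands serve as wavelength markers.

The difference in focus between target and reference would matter if it changed the signal unevenly across a band. However, defocusing a uniform standard that fills the field only mixes light from areas with the same spectrum, particularly in the central 80 × 80 pixels. The working distance is matched, any overall brightness change normalizes away, and a slight chromatic tilt would barely move such narrow minima. The comparison is therefore sound.

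Both bands appear 2 nm above their certified positions, which is about 0.4% and 0.3%, respectively. I would quote wavelength agreement of about 2 nm, worded as: "Measured band positions agreed with the certified values at 522 and 653 nm to approximately 2 nm, with both offsets toward longer wavelengths."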